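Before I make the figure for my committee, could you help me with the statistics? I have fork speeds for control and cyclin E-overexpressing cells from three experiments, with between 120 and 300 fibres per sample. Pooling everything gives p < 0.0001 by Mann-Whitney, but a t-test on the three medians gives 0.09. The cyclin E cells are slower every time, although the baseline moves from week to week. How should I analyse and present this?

Use a paired t-test on the log-transformed medians, pairing control and cyclin E within each experiment. If your 0.09 came from an unpaired test, the weekly baseline shifts were counted as noise, and pairing removes them. Drop the pooled Mann-Whitney, because fibres from one sample aren't independent replicates.

1. Calculate the median for each sample, then the cyclin E/control ratio for each experiment.
2. Test the three log ratios against zero, two-tailed. Prism's ratio paired t-test does this directly from the six medians.
3. Report the geometric mean ratio as a percentage slowing, with its 95% confidence interval and exact p value.
4. Draw a SuperPlot, with individual fibres as faint dots coloured by experiment and the medians as large symbols, joining each pair with a line.
5. State in the legend that n is three experiments, and give the fibre counts and the test.

Keep the axis in kb/min, since setting each control to 100% hides its variation. A mixed model allowing both baseline and treatment effect to vary by experiment is an alternative, but gains little with three repeats.

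If the paired result is above 0.05, tell your committee that forks were slower in all three experiments, by how much, and that the estimate is still imprecise. For publication, decide on two or three further repeats in advance and analyse once they are all done.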